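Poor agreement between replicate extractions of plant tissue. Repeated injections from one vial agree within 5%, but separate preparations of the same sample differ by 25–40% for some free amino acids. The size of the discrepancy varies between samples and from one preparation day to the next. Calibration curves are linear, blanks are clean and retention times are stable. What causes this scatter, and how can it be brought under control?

The scatter arises before injection, most likely because some amino acids are being made or lost during preparation. Brief thawing lets enzymes act, while differences in pH, heat and waiting time alter labile compounds. Uneven powder and variable recovery are the other main candidates.

Which amino acids move is your best clue, so compare their ratios in the data you have. If Ala and GABA rise as Glu falls, or Leu, Ile and Val rise together, suspect enzyme activity. Keep the powder frozen until cold solvent hits it, and mix immediately. Falling Gln or Asn points to heat or extreme pH, while Met, Cys and Trp are prone to oxidation, so work cold and quickly and dry without heat. If Phe varies while Tyr holds steady, especially in plants with an altered shikimate pathway, suspect its precursor arogenate, which converts to Phe in even mildly acidic, unbuffered extracts. Check whether an aliquot kept cold and buffered at pH 10 gives lower, steadier Phe.

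If most compounds move together, look at weighing, pipetting and homogeneity. Grind the whole sample finely, mix it and take at least 30 to 50 mg frozen or 10 mg freeze-dried. If the basic or hydrophobic amino acids vary as a group, suspect recovery or ion suppression. Extract twice, pool the extracts and add labelled standards with the first solvent. These correct for losses but cannot correct for amino acids formed from precursors.

To locate the problem in a day, extract six portions of one powder separately. Also split one pooled crude extract six ways and take those through the remaining steps. Scatter only in the first set implicates the powder or initial extraction, while scatter in both implicates later handling, including any derivatisation. Leave extra aliquots warm or acidified for two hours to expose instability.

Then fix the timings, use small randomised batches and include a reference powder every day, aiming for CVs below 10 to 15%. If enzyme activity persists, freeze-dry the tissue before weighing.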